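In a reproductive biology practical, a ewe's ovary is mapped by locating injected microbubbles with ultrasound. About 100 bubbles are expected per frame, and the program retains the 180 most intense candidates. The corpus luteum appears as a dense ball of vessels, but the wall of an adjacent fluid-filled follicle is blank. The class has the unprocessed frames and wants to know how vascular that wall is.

Candidate peaks include clutter and noise, which can outshine real bubbles in faint vessels.

**Why might 180 places be too few?**

Bright luteal bubbles and spurious peaks probably fill them first, which can erase the entire wall.

**What should the class try before blaming biology?**

They should repeat the reconstruction with only the limit removed. Connected wall vessels exceeding the background in the follicular fluid reveal a processing artifact.

**Can that new image supply the density?**

No, it also admits false localizations. Suppress tissue clutter and noise first, localize without a limit, and confirm that the fluid is nearly empty.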